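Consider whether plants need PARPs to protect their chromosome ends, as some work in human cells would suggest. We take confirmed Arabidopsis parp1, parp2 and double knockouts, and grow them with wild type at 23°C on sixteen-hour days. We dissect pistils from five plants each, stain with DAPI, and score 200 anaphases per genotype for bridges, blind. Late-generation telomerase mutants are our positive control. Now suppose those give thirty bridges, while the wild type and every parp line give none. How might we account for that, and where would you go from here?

Start with how much a zero can tell you. Bridges reveal only those fusions that produce a dicentric chromosome pulled towards both poles, so rare events could escape you. However, your positive control gives 15%, showing that the preparation and scoring work, while none in 200 puts the rough 95% upper limit at 1.5% per genotype. Any hidden bridging is therefore at least about tenfold below the control. That leaves room for a subtle defect, but a general failure of end protection should have been visible in these dividing tissues.

Redundancy is the other possibility. The double knockout already excludes PARP1 and PARP2 covering for each other. Arabidopsis does have PARP3, but it is expressed mainly in seeds and its catalytic site is degenerate, making it an unlikely substitute in pistils.

The likeliest account is simply that Arabidopsis doesn't need PARP1 or PARP2 to prevent chromosome fusions under normal growth conditions. Its ends are protected by other machinery, notably CST and Ku. That needn't conflict with the human findings, since much of the telomeric PARP activity there involves tankyrases, which Arabidopsis lacks, or concerns damaged telomeres.

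I'd next run telomere fusion PCR for rare joins and terminal restriction fragment analysis for length changes, ideally across a few generations of the double mutant, expecting both to resemble wild type. If they do, the more interesting question is whether PARPs matter once ends are compromised. Cross the double into a telomerase mutant and compare telomere shortening and the onset of bridges with generation-matched telomerase single mutants. Earlier bridges would suggest a backup protective role, whereas fewer bridges at comparable telomere lengths would suggest that PARPs help join ends that have already lost protection.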